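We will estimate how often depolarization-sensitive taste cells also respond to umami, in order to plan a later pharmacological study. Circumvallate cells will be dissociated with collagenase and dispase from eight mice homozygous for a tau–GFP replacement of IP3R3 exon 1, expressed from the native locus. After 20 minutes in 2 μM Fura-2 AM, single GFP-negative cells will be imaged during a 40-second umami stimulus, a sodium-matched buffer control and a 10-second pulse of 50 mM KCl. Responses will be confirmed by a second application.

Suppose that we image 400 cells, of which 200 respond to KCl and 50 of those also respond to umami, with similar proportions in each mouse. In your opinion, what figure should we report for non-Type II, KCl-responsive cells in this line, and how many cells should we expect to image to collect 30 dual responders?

Report that 25% of GFP-negative, KCl-responsive cells in this line also respond to umami (50 of 200, with a rough 95% confidence interval of 19–31%). Expect to image about 240 cells to collect 30 dual responders.

The two figures use different denominators. The proportion refers to KCl-responsive cells, whereas the yield refers to all imaged cells, of which 50 in 400, or one in eight, qualify. Because 240 is an average, it gives only about an even chance of reaching 30. Planning for 300 raises that to roughly 90% at the same yield.

The classification depends on GFP, so it is reasonable to ask whether unlabelled Type II cells could be among the dual responders. That is unlikely to matter here. The reporter is driven from the native locus and should track IP3R3 expression closely. A Type II cell that escaped labelling would also have to respond to KCl, although these cells generally lack the necessary voltage-gated calcium channels. It would then have to respond to umami without IP3R3, its usual calcium release channel, which homozygous replacement removes. An occasional missed cell could not plausibly account for 50 dual responders.

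The sodium-matched control addresses responses to the sodium in the stimulus, repeat applications guard against spontaneous transients, and agreement across eight mice shows that no single preparation drives the estimate. These figures are a sound basis for planning the pharmacology in this line.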